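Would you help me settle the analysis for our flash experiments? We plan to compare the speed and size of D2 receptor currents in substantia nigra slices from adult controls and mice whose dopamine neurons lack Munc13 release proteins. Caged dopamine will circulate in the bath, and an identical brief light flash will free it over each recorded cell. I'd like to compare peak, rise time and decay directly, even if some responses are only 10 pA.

Your direct comparison is appropriate, because the flash frees dopamine from a compound you added. The response bypasses vesicle release in both genotypes.

I would answer differently if you were stimulating the slice electrically to estimate surviving release. In nigral slices from these mutants, roughly half of that current is reversibly suppressed by UK14,304, an α2 adrenergic agonist, while roughly a sixth is suppressed in controls. That experiment needs amplitudes before and during the drug, followed by reversal with idazoxan. Which releasing cells the drug acts on is unsettled, but your measurement relies on none of them, however small the current.

Here is the plan.

1. Keep the cage concentration, flash energy, spot position and bath temperature constant, and interleave genotypes.
2. Average several sweeps per cell, allowing full recovery between flashes.
3. Measure peak, rise time and decay from each average.
4. Combine cells within each mouse and bootstrap mice for confidence intervals.

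Then report the genotype comparisons as responses to uncaged dopamine, just as you intended.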